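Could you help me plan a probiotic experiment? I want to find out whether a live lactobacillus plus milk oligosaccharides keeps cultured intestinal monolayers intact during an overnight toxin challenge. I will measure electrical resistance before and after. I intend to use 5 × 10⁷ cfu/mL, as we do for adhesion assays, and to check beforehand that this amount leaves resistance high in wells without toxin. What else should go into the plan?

Your inoculum is in the range where a protective pair can stop protecting. With L. rhamnosus and bovine milk oligosaccharides on T84 cells facing toxin A, protection is greatest at a starting 10⁵ cfu/mL and absent above 10⁷. Other systems may peak elsewhere, so measure yours.

Your preliminary check cannot choose the dose, because it never tests protection. Limited evidence suggests that even very heavy loads leave unchallenged monolayers looking healthy.

Set up 10⁴, 10⁵, 10⁶, 10⁷ and 10⁸ cfu/mL alongside your usual dose, with and without oligosaccharides, and challenge them all. Apply the bacteria directly to the cells, without antibiotics, 2 hours before the toxin. Read about 20 hours later, aiming for 20% of baseline resistance in toxin-only wells. Include an oligosaccharide-only control and a positive reference such as 20% MRS broth. Do not exclude wells for acidity, since protective cultures reach about pH 5.

If only the reference protects, reconsider the sugar dose or pairing. Keep your usual inoculum if it matches the best, and otherwise confirm and use the better one.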